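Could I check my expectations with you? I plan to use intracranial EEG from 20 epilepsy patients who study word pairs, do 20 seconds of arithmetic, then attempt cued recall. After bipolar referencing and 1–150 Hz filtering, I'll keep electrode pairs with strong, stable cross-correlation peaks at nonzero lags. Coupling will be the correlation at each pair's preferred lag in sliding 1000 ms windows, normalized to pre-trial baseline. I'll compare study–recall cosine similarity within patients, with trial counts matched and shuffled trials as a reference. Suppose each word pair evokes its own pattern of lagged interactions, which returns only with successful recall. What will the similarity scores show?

Each window yields a vector of baseline-normalized coupling values, one per retained electrode pair, and cosine similarity measures whether the same connections rise and fall at study and recall. If a word pair evokes its own pattern and that pattern returns, its two vectors will align better than vectors from different word pairs. Anything common to all trials, such as reading or preparing to speak, also enters the shuffled reference, provided shuffling stays within session and recall outcome.

One concern is that selecting stable peaks favours fixed connections with little room to carry item information. However, a stable lag does not require a constant strength, and baseline normalization exposes the changes in strength. The method would miss patterns expressed wholly at other lags or in discarded pairs, but a shift in lag also changes the correlation at the preferred one. Selection is therefore more likely to limit the size of the effect than to erase it.

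Another concern is that study and recall could resemble each other through lingering activity or slow drift. To explain the result, that resemblance would have to survive 20 seconds of arithmetic, persist after baseline correction and favour the correctly recalled item over its neighbours. That is unlikely, as long as each study and recall epoch uses its own baseline, since sharing one would put the same noise into both vectors.

Under the stated supposition, correctly recalled pairs should show higher study–recall similarity than both failed trials and shuffled pairings, while failed trials should sit near their own shuffled reference. The advantage should appear between study windows after word onset and recall windows leading up to the response, blurred by the 1000 ms window. Absolute scores will probably be modest, and shuffled scores need not be zero. The signature of item-specific reinstatement will be a matched-minus-shuffled difference that is larger for successful recall.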